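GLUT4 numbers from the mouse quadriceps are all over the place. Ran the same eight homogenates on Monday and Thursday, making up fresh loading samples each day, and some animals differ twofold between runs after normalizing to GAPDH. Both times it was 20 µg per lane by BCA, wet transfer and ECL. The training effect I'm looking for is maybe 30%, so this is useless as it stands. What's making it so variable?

The likeliest source is making up the loading samples, since the same homogenates are giving different answers. I'd consider these causes, in order:

- Heating can aggregate GLUT4 by a different amount each time while leaving GAPDH unaffected. If you boil, or even use 65 °C, switch to 20 minutes at 37 °C in Laemmli buffer with DTT. Look for signal in the wells, a high smear or a discrete upper band that grows at the main band's expense. If these persist, try room temperature.
- The homogenates may be sampled unevenly. GLUT4-containing membranes settle with debris, whereas GAPDH stays in solution. Thaw fully and mix immediately before pipetting. If they are lumpy, solubilize in RIPA for an hour at 4 °C, clear them identically and repeat the BCA.
- GAPDH is probably saturated at 20 µg of muscle, so it cannot correct for loading. Normalize to Ponceau or another total protein stain, especially as training can change GAPDH itself.
- Transfer or ECL may be uneven, particularly if the discrepant animals were in neighboring or edge lanes. Replace flattened sponges, cover the membrane evenly with substrate and use unsaturated digital exposures.

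Start with the images you have. Scale each band to its blot's mean and plot Monday against Thursday, separately for GLUT4 and GAPDH. If GLUT4 agrees until you divide, the normalizer is responsible.

If GLUT4 itself moves, take one discrepant homogenate and make three independent preparations your usual way and three well mixed at 37 °C, then load each twice. Disagreement between preparations points to heating or sampling, while disagreement between duplicate lanes points to loading, transfer or detection. Also run a pooled sample from 2.5 to 20 µg to find the linear range. Around 5 to 10 µg is often enough.

For the real comparison, prepare each sample once, freeze single-use aliquots, balance trained and sedentary animals on every gel and average two or three runs. Aim for a technical CV of 10 to 15%. If those eight mice are four per group, you may still need more animals to detect 30%.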